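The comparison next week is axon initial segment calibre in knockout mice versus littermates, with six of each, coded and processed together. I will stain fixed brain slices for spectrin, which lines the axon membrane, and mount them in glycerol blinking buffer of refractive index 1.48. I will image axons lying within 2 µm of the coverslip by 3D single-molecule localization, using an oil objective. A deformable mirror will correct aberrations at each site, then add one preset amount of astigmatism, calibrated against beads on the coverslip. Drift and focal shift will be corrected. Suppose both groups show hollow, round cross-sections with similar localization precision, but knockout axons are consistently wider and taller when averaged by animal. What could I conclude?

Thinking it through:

Astigmatic imaging infers height from spot shape, so a calibration made on the coverslip could stretch or compress structures deeper in the sample. Here the buffer index of 1.48 is close to the oil's, about 1.52, giving a mismatch under three percent. Over 2 µm this produces little spherical aberration, and both aberration and focal shift are being corrected. Any remaining scale error would be shared by the groups. Width, moreover, comes from lateral positions and does not depend on the height calibration, so an axial error could not enlarge both dimensions.

Adjusting the mirror at each site could conceivably change the spot shape between animals. However, the correction brings each site towards the same starting state before identical astigmatism is added. Residual errors would tend to distort the rings or worsen precision, and neither is seen. Blur itself mainly thickens a ring's wall. For an illustrative radius of 500 nm and a localization error of 30 nm, the mean radius shifts by about the error squared divided by twice the radius, or roughly 1 nm. Similar precision in both groups makes even that bias cancel.

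Geometry offers other ways to gain apparent size. An oblique section lengthens a cylinder's profile in one direction, while flattening against the coverslip makes it wider but shorter. Neither gives a round profile that is larger both ways. Brighter staining would add points to the same membrane outline without moving it outward.

Fixation and glycerol can alter absolute dimensions, but coded littermates processed together receive the same treatment. Averaging by animal also prevents many axons from one unusual mouse from creating the difference.

It would be reasonable to conclude, with good confidence, that the knockout has a larger axon initial segment calibre in the fixed tissue sampled, as outlined by its spectrin scaffold. The comparison can proceed as planned, with the difference and its uncertainty reported from the six animals in each group.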